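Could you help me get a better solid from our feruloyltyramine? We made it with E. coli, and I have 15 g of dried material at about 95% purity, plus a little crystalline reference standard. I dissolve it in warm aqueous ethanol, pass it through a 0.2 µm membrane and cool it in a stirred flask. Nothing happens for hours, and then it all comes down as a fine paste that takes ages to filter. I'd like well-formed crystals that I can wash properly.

I would seed it and cool it slowly, as in any ordinary recrystallization.

There is a reason to avoid seeding this compound while it is being formed in a live culture. In that setting, seeds can make the broth clog the coarse filter used to separate product from cells, although the evidence is limited. You are cooling a membrane-filtered ethanol solution, with no cells and no ongoing production. Your long delay followed by a paste points to excessive supersaturation and a burst of nucleation, which seeding should relieve.

1. Find the saturation temperature of your mixture by slowly warming a small stirred portion of slurry and noting when the last solid disappears.
2. Dissolve the main batch about 10 °C above that temperature, at the same concentration and solvent ratio. Filter it through a warmed, solvent-compatible membrane into a flask fitted with a condenser.
3. Cool to 3–5 °C below saturation and check that the solution remains clear.
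4. Add crystalline standard at about 1% of the expected crop, or roughly 0.1–0.15 g. If you have too little, grow more in a small portion first.
5. Stir gently for an hour, preferably overhead, since a stir bar can grind crystals. If the seeds vanish, cool a little further and add more.
6. Cool at about 5 °C per hour to around 5 °C, and hold for two hours. If oil appears, rewarm and repeat with a more dilute solution.
7. Vacuum-filter, wash with a little chilled solvent of the same composition, and dry under vacuum to constant mass.
8. Assay the crystals against the standard by mass, measure what remains in the mother liquor, and record the filtration time. Keep some of the best crystals to seed the next batch.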